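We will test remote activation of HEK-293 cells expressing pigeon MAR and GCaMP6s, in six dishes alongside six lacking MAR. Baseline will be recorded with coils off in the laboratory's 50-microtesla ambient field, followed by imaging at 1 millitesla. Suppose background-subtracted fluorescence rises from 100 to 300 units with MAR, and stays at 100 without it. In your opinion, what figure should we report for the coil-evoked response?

I start with the arithmetic: the rise is 300 minus 100, and dividing by the baseline of 100 gives a ΔF/F of 2. What I need to check is whether that baseline is the right reference.

The coils-off cells are sitting in 50 microtesla, so could MAR already be partly active? Possibly, but that field is present before and during stimulation, in both sets of dishes. The coil-evoked response is by definition the change from that ambient condition, so any existing activity belongs in the baseline. It would matter if I wanted the response relative to zero field, which is a different quantity, and I couldn't simply subtract it without knowing the shape of the response curve. In any case, ambient is only 5% of the applied field, so its direction can shift the total by at most about that much. With both groups starting at 100, I also see no hint of substantial resting activation, although reporter expression affects that comparison.

What else changes when the coils come on? There could be some warming, vibration or focus drift, and bleaching continues with time. The dishes without MAR share all of these and stay at 100, so there is no common artefact to subtract. That cancellation could fail if MAR made cells unusually sensitive to heat or movement, but this would affect my explanation of how the coils act, leaving the size of the evoked change the same. Background has already been removed, so it isn't diluting the ratio.

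I would report a ΔF/F of 2.0, meaning a 200% increase or three times baseline, at 1 millitesla relative to the 50-microtesla ambient field, against 0% without MAR. I would give the variation across the six dishes per group and make no correction for the Earth's field. The figure describes GCaMP6s fluorescence and does not imply a threefold calcium concentration.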